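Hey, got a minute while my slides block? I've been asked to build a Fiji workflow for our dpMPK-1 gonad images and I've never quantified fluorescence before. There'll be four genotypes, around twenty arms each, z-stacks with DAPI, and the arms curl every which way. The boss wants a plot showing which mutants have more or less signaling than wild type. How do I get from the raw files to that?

Trace each arm and plot intensity along it, which takes care of the curls.

1. Open the raw files with Bio-Formats. Compare only unsaturated images stained together and acquired identically.
2. Sum-project the same number of slices per arm.
3. Using DAPI, blind to genotype, draw a segmented line about half the gonad's width from distal tip to last oocyte. Save it in the ROI Manager.
4. Switch to dpMPK-1, run Plot Profile, export, and subtract off-tissue background.
5. Rescale length to 0–100%, bin, and normalize to that batch's mean wild-type peak.
6. Plot genotype means with confidence bands, plus early pachytene, midpachytene, loop and proximal oocyte averages (staged by DAPI) with one dot per worm. Aim for three independent stainings for statistics.

Label the plot "dpMPK-1 intensity", since extra loop signal needn't mean more output. Before calling it signaling, check oocyte phenotypes and, ideally, interactions with weak mpk-1 and activated let-60.

Do the first arm with the Macro Recorder running, and you'll have most of your script.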